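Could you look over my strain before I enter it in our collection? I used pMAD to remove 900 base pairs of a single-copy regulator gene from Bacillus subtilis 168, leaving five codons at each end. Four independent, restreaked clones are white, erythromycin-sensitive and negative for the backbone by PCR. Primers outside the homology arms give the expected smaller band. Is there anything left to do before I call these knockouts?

The natural next move is to sequence the junction, but that only reexamines the native locus. During pMAD deletion, even a single-copy gene can leave a copy elsewhere, although how often is unknown.

Order two gene-specific primers within your 900 base pairs, clear of the retained codons, and test all four clones. Include 168 DNA, which should give a band, and water, which should not. Amplify an unrelated locus from each preparation to prove that the DNA works. Register only clones that lack the internal band while every control behaves.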